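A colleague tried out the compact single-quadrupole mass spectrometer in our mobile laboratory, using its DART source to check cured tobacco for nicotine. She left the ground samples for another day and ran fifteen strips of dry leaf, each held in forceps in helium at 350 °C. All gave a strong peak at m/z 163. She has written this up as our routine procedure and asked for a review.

The detail that matters is that brittle leaf sat uncovered in hot, flowing gas. Skipping the ground samples did not protect the inlet, since strips can also scorch and release particles, whatever analyser lies behind it. Lodged tobacco could make a nicotine-free sample look positive.

She should examine the interface, clean it if needed and obtain a clear blank. The procedure should then specify a cellulose filter disc, 7 cm across, folded twice with gloved hands. Ten milligrams of leaf go into the resulting cone's tip, and a clamp presses it shut. Nicotine escapes through the pores while the tobacco stays behind.

The tip must sit reproducibly on the gas axis, with the holder clear and the outlet 3 cm from the inlet. Reasonable initial conditions are positive mode, 3 L/min helium, 350 °C, a 50 V grid and 30 seconds.

She should allow for losing up to roughly two thirds of her signal-to-noise. Performance on this instrument is unproven, so she needs triplicates above a ratio of 3 and clean empty cones after strong samples.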